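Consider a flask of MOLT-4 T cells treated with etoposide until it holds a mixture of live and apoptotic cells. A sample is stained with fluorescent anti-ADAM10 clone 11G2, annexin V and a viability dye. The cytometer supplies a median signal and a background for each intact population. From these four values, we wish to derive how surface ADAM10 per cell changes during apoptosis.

Fluorescence counts bound antibody, so S = B + kNa, where B is background, k is brightness, N is surface abundance and a is the accessible fraction. Therefore:

R = (S − B)apoptotic / (S − B)live = (Napoptotic / Nlive) × (aapoptotic / alive).

R measures abundance only if accessibility stays constant. Yet 11G2 binding can collapse during apoptosis while ADAM10-dependent shedding increases, probably because exposed phosphatidylserine draws its epitope membraneward.

Two unknowns require a second measurement. Surface-biotinylate equal numbers of sorted, intact cells, capture with streptavidin and immunoblot denatured, mature ADAM10. Dividing R by this apoptotic-to-live ratio estimates relative accessibility, with values far below one supporting masking.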